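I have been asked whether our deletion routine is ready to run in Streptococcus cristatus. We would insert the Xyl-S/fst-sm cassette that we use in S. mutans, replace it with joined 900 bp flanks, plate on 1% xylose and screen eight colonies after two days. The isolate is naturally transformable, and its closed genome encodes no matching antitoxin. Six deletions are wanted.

A resident antitoxin would be the first objection, but the genome disposes of that. I am less comfortable that the number eight comes from experience in a different organism. An inducible toxin has to stay quiet in one condition and halt growth in the other, and a version tuned to do both in one host needn't do so in its relatives.

Here, the xylose plate is all that separates rare replacements from their parents. If it fails, my eight colonies will almost certainly be parents, six times over. At one replacement per thousand cells, a 95% chance of a hit takes five colonies with thousandfold selection, and thousands with next to none.

One repressor residue can make that difference. XylR(A7S) and XylR(A7T) look identical in S. mutans, yet A7T gives roughly thousandfold selection in S. gordonii while A7S gives virtually none, possibly through differing repressor stringency. That doesn't tell me which will work in S. cristatus, or whether either will.

The plan therefore needs a pilot. I'll sequence the cassette's repressor, promoter, ribosome binding site and toxin gene, then put both variants into the first target. For several clones each, I'll divide CFU/mL without xylose by CFU/mL with it, looking for at least 1,000 and normal uninduced growth. If both fail, I'll try a second site. Each target will get its own measured ratio before I decide how many colonies to pick.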